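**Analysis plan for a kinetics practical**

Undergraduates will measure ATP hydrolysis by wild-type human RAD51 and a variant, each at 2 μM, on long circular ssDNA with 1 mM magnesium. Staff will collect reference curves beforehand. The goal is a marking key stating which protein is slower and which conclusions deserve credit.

These curves arise as RAD51 coats DNA and hydrolyses ATP, so they depend on the DNA supplied. Beyond an optimum, more ssDNA slows wild type, and a variant with roughly half its turnover can appear normal. A key based on abundant DNA could therefore reward the wrong answer.

Claims of normal binding will earn credit only with an independent binding measurement, even if DNA titrations peak together. Staff and students will vary ATP and fit the Michaelis–Menten equation at 6 μM nucleotides (3 per protomer), and those fits will set the key.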